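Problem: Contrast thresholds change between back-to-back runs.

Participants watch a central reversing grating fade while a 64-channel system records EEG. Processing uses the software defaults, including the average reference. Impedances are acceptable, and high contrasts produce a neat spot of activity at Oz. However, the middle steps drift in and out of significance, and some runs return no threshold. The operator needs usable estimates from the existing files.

Try a local reference, because the whole-head average leaves shared posterior noise largely untouched. After repairing bad channels, subtract the mean of Oz, O1, O2, POz and Iz from each channel. Recompute thresholds at the single electrode with the highest mean z over the stronger half of the sweep. Never average those five waveforms, which now total zero.

Expect lower amplitudes. This approximate Laplacian can cancel proportionally more noise than response, so judge it by z-scores and run-to-run agreement under both references. It may not help if noise is mostly independent between electrodes.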